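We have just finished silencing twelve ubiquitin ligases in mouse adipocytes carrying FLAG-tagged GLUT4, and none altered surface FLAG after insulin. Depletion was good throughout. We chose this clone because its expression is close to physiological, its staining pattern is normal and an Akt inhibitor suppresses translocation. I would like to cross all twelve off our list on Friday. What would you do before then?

Tagged GLUT4 can behave normally in all those respects yet barely register knockdowns that affect endogenous GLUT4. Only one construct has demonstrated this, so check yours. Silence about ten established regulators in your clone and its parent, measuring surface FLAG and native GLUT4 respectively, plus transferrin receptor in both. Normalise to non-targeting siRNA and plot clone against parent. You want slopes near one and only replicate-level scatter. If GLUT4 alone gives a flat line, distrust the reporter. Cross off no ligase until you have retested it on native GLUT4 in parental cells.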